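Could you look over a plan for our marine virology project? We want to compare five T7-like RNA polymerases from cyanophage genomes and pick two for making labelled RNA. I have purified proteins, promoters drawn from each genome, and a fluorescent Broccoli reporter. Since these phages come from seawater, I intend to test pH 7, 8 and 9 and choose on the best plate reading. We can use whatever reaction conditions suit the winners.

Add pH 6.5 and 7.5 for every enzyme. Some mined relatives of T7 and SP6 give about two to six times more aptamer fluorescence at 6.5 than at 7.5, and little of the advantage survives at 7. Your series would miss such a peak. Whether cyanophage enzymes share it is something your plate will have to tell you.

Transcribe the 240-nucleotide Broccoli reporter with 10 µM DFHBI-1T for 4 hours at 37 °C, with T7 alongside. Choose a buffer that holds its pH, as Tris does poorly below 7. For complete curves, use half-unit steps from 6 to 9.

Why would an enzyme look brighter in mild acid? It may be adapted to a mildly acidic habitat, though the buffer's identity or an effect of pH on the reporter could contribute. Your decision doesn't depend on the explanation, and a seawater origin is no substitute for measuring.

Shortlist on each enzyme's best signal. Then transcribe your real template at both pH values in one buffer, run equal volumes on a denaturing gel, and choose by full-length RNA.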